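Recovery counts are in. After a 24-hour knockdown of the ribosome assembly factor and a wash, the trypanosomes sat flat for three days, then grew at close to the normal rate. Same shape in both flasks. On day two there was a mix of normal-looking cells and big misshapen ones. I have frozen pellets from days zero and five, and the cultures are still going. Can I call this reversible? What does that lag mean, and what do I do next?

Not yet. The culture recovered, but a minority of cells outgrowing the rest would give the same curve. There are four plausible explanations for the lag:

1. Some cells recovered while others arrested or died. This is my bet, given the mixed morphology.
2. Most cells paused while they rebuilt the factor and their ribosomes, which would be true reversibility.
3. Cells that no longer respond to induction took over, which is common with trypanosome RNAi and can happen in both flasks.
4. Leftover inducer may have prolonged the knockdown, especially if you used the routine 1 µg/ml.

Start by re-inducing the recovered cultures alongside a never-induced culture, with uninduced controls, and count daily. The same knockdown and arrest argues against escape, while continued growth points to it. Freeze stabilates now too.

To limit carryover, find the lowest dose that still gives full arrest, using tetracycline-free serum. Doxycycline may be more consistent than tetracycline at low doses. For bloodstream forms, titrate it from 0.03 to 3 ng/ml. About 0.3 ng/ml may be enough, depending on your clone and target.

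Then repeat the 24-hour pulse at your chosen dose, wash, and clone immediately by limiting dilution at about 0.5 cells per well, alongside washed, uninduced cells. Similar cloning efficiency with later outgrowth means most cells recover, whereas far fewer clones means a surviving subset. Keep the plates an extra week for slow starters.

Blot your pellets for the factor, though its return by day five fits all four explanations. On the repeat, collect pellets and DAPI slides before induction, at washout and daily afterwards. If few cells survive, try an 8 or 12-hour pulse.

For now, you can say that population growth resumed after a three-day lag.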